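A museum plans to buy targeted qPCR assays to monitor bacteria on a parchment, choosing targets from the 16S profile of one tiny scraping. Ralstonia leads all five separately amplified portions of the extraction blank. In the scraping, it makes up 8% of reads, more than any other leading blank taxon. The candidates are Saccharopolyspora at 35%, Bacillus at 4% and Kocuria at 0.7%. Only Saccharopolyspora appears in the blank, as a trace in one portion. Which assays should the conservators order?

Most reagent contaminants are so sparse, about one copy per PCR or fewer, that chance decides which reactions receive them. Choosing assays therefore starts with deciding which detections to believe.

Question 1: Why not order assays for the two candidates missing from the blank?

Answer: Either could be a stray template that reached only the scraping's tube. The museum might then spend years monitoring something that was never on the parchment.

Question 2: Which purchases do the data support?

Answer: Ralstonia dominates the blank consistently, so its 8% in the scraping serves as the benchmark. The lower boundary is 0.2 × 8% = 1.6%. Order the Saccharopolyspora assay, because exceeding the benchmark outweighs a trace in the blank. Bacillus falls between the boundaries and is absent from every blank portion, making it a likely but provisional target. Skip Kocuria, which may be real but is indistinguishable from background. The factor 0.2 is a starting value, best checked with a diluted, staggered mock community.

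Question 3: What if the blank portions had shared no dominant organism?

Answer: There would be no benchmark. Postpone ordering, amplify the extract several times independently, and choose among taxa that reappear and are not attributable to the controls.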